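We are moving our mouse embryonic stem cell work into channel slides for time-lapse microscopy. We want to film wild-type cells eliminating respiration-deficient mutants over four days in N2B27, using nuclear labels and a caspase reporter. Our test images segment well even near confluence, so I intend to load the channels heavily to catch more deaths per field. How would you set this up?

Load sparsely, near 20,000 total cells/cm², and capture more events by imaging more fields. Mutant death depends on extracellular L-proline repressing their protective stress response. A packed channel holds little medium per cell and could run out, switching competition off. Exchange a fixed volume containing about 0.2 mM proline at least daily, and measure proline in the outflow. Because experience with density is mixed across labs, pilot half and twice that loading, each with density-matched monocultures. Film where mutant loss relative to monoculture is greatest and the controls remain healthy.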